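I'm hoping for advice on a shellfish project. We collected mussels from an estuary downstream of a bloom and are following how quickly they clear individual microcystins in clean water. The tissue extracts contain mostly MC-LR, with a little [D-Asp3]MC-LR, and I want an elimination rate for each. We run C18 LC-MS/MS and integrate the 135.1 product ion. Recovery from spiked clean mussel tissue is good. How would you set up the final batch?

Make the minor congener's measurement selective before fitting any rates. Mussels that took up MC-LR may also carry dmAdda variants, in which the Adda backbone is one methyl short. These can overlap [D-Asp3]MC-LR chromatographically and share its precursor, 135.1 and 213.1. Your curve could therefore follow a mixture despite correct retention and ion ratios. Spiked clean tissue would never show this.

Build the calibration on 981.5 → 539.3 and require 375.2 as qualifier, with 599.4 as backup confirmation. The variants move these fragments by 14 Da, to 553.3, 361.2 and 585.3, so look for those together at the analyte's retention time. Make sure [Dha7]MC-LR, another source of 539.3, is separated. MC-LR marks roughly where it elutes.

Reassess quantitation limits, since these ions are weaker and late samples may need concentrating. In exposed mussels, compare concentrations from 539.3, 375.2 and 135.1. If only the last runs high, suspect extra isomers. Little is known about their levels in tissue, so validate on your instrument and column, and call 135.1-only values summed isomers.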